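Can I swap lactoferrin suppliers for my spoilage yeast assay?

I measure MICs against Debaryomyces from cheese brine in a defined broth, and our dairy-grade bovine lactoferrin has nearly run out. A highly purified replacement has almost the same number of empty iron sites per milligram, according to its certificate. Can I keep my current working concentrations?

Best answer: Check both for fragments first, using SDS-PAGE at 2 and 100 μg per lane. Intact lactoferrin can be about 16-fold weaker than fragment-rich powder, even after iron stripping, probably because some fragments are far more antifungal. Matching empty sites therefore cannot set your dose.

Next, measure MICs for untreated, iron-depleted and iron-loaded portions of each. Comparisons within a product show the iron effect, while the depleted pair shows the source effect. Activity that survives dialysis but disappears with iron may still involve fragments. Evidence covers few products, so confirm with your yeast.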